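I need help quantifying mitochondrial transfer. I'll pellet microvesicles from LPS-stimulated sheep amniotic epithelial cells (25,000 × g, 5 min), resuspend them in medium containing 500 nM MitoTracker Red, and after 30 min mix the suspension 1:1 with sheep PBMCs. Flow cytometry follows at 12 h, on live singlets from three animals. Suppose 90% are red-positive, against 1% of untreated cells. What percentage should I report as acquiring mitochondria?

A PBMC entering this mixture meets both vesicles and their staining medium, because no wash follows labelling. The 1:1 dilution leaves up to 250 nM MitoTracker Red, an ordinary concentration for staining cells directly. Within minutes, free dye crosses the plasma membrane and accumulates in the cell's own polarised mitochondria, where it can remain at 12 hours. The vesicles would have to sequester nearly all the dye to prevent this, which is implausible for a small pellet.

A cell that never takes up a vesicle therefore still turns red. Untreated cells never encounter dye, so their 1% only establishes background, and live singlet gating cannot distinguish the two routes. Even after washing, dye can leak from labelled vesicles into recipient mitochondria.

No percentage acquiring mitochondria can be reported from this experiment. The 90% represents MitoTracker-positive cells, most likely stained directly, although some real transfer could be hidden within it. The experiment should be repeated with washed or size-exclusion-purified vesicles, alongside identically processed vesicle-free dye and final-wash supernatant controls. A defensible percentage would come from donor mitochondria carrying a genetically encoded fluorescent tag, with imaging to confirm internalisation and, ideally, donor-specific mitochondrial DNA detected in sorted cells.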